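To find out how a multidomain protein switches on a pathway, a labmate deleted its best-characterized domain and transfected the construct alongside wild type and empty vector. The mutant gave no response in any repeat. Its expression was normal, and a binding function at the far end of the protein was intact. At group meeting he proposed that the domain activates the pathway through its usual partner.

His controls show that the protein is made and that one distant part works. They say little about the segments bordering the cut, which a large deletion can disable without removing. Mislocalization is also possible, and repeats would faithfully reproduce either problem. How often this happens is unclear, so he should claim only an inactive mutant until he has done the following work.

He should first shorten a single isoform progressively from each end, looking for the least that still signals. Activity in a piece without the domain would show that the domain is dispensable. A shared tag will let him compare pieces that lack the antibody's epitope.

The most important addition is an unbroken series of deletions, about 10 to 25 residues apiece, running through the original interval and out into both flanks. Inactivating ones should be split further. He should express each result as (mutant − empty vector)/(wild type − empty vector), using same-experiment controls and judging partial activity against replicate spread.

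Loss within the interval would strengthen his proposal. Loss confined to a flank, together with an independently active fragment containing that flank, would reassign the activity. If every small deletion is tolerated, further fragments should test for redundancy, spacing or folding effects.

Wherever a small deletion inactivates, particularly between domains, he should insert scrambled or unrelated sequence of the original length. An activity that returns probably needs spacing, and one that stays lost probably needs the sequence. Each activity requires its own test.

Partners come afterward. He should choose candidates whose sites match the map, break different contacts with several small mutations, and confirm lost binding in his cells. Continued signaling would weigh against that candidate.

I would accept a map with replacements tested, the required segment inside the minimal fragment, and that fragment's specificity unchanged. For any compactly folded portion, he should substitute surface residues, since all cuts may destroy its structure.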